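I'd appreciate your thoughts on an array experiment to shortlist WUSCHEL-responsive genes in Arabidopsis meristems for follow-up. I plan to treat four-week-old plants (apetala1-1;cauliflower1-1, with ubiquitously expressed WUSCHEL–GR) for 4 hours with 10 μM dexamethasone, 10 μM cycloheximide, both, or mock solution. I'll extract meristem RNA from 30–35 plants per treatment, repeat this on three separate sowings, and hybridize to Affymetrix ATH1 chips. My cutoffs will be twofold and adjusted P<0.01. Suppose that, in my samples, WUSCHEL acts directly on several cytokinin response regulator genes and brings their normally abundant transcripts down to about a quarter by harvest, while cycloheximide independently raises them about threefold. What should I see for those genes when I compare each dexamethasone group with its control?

Dexamethasone sends existing WUSCHEL–GR into the nucleus, which needs no new protein synthesis, so direct repression persists under cycloheximide. The mutant meristems might respond differently from wild type, but all four groups share that background, and you have specified repression in these samples, so the prediction is unaffected.

Expect about a fourfold decrease (log2 ratio near −2) in both comparisons. With mock set to 1, dexamethasone gives 0.25, cycloheximide gives 3, and both together give about 0.75. Compare the double treatment with cycloheximide alone, since against mock it would look almost unchanged. These abundant transcripts should remain measurable and, with consistent replicates, pass both cutoffs, putting them on your shortlist as likely direct targets.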